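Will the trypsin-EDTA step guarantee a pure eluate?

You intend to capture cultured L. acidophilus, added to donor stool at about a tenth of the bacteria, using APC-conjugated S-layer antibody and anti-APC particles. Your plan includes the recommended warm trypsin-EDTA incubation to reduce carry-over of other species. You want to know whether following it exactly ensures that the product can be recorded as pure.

No. The treatment reduces carry-over under these conditions, but stool yields an eluate that is still mixed. Near purity is the expectation for defined mixtures.

1. Label the cells and wash, so that unbound antibody does not compete for particles.
2. Bind the particles and wash in separation buffer for 5 minutes at 13,000 × g, leaving a pellet ready for treatment.
3. Resuspend in 0.25% (w/v) trypsin-EDTA and incubate for 15 minutes at 37 °C. Follow this in full, since the enzyme, warmth and buffer change may each contribute.
4. Load the column and save both fractions. The target keeps its fluorescence and little escapes capture, which you can confirm by cytometry of each.
5. Plate the eluate to reveal live contaminants, remembering that MRS agar misses many gut species.
6. Run 16S sequencing, because it may show far lower purity than a cytometry score of around 95% suggests.
7. Before extending this to rare, native or different targets, compare treated and untreated halves for purity and recovery, as the benefit may not transfer.

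For your spiked stool, use the treatment and record the purity measured by each method.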